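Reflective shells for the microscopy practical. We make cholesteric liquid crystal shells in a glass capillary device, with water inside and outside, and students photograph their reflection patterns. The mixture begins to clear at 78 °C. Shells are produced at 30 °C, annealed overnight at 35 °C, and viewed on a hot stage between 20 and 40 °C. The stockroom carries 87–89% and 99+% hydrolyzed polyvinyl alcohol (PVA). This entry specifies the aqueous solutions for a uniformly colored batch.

Use the usual 87–89% hydrolyzed PVA in both aqueous phases.

1. Compare the highest temperature in the procedure with the clearing onset. Shells in 5 wt% of this grade can burst within seconds of cooling back from the isotropic phase, so work that crosses clearing calls for at least 98% hydrolysis. These shells peak at 40 °C, which is 38 K short of clearing, and never undergo that transition.
2. Dissolve the 87–89% grade at 5 wt%. It is the more surface-active of the two and protects shells that remain cholesteric. The 99+% grade would need about 90–95 °C to dissolve and is unnecessary here.
3. Produce the shells at 30 °C and anneal them at 35 °C. Annealing in the cholesteric phase lets the helices align, which gives uniform reflection.
4. Run the hot stage as scheduled. This PVA starts to shift the anchoring away from tangential only within a few kelvin of clearing, far above the viewing range.
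5. Inspect a drop before class. If the color is still uneven, anneal for longer.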